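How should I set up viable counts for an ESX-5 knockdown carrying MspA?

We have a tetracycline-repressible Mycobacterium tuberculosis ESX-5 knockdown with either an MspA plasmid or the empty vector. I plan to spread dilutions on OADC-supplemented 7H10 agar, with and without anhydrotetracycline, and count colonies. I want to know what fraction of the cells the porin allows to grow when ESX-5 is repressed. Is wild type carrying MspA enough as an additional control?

A quick count could blame missing colonies on incomplete rescue when the agar is inhibiting them. In one M. tuberculosis eccD5 knockdown expressing MspA, zinc and copper each inhibit growth at ordinary 7H9 concentrations, while iron does not. That strain lags in albumin-free glycerol 7H9 even unrepressed. Wild type with MspA grows normally, so your extra control would miss it.

Your agar contains both metals, but albumin binds metals and plates may behave differently, so check first:

1. Prepare your usual agar and a version made from components without zinc sulfate or copper sulfate. Leave out both, since removing copper still leaves zinc.
2. Keep OADC and selection antibiotics identical.
3. Plate the porin and empty-vector knockdowns on both agars without anhydrotetracycline.
4. Record colony numbers, sizes and time to appearance, because a final count can hide a delay.

If the porin strain keeps pace on ordinary 7H10, keep it, and reconsider metals should rescue look partial. If it trails only on ordinary 7H10, do your counts on plates with neither metal added.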